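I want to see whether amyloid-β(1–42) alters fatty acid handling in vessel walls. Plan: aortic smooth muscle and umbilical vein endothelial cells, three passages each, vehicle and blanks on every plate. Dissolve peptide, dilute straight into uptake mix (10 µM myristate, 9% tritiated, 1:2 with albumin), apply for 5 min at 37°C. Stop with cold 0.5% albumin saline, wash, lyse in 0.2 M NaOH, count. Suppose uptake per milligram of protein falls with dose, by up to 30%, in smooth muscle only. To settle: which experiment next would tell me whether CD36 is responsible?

We are borrowing an assay best established in adipocytes and muscle, where abundant transporters and rapid esterification make retained label a good measure of protein-assisted uptake. Do our cells share those properties? Aortic smooth muscle can express CD36, although levels vary in culture. Umbilical vein endothelium usually has very little, unlike microvascular endothelium. Its lack of response therefore fits CD36 involvement, but we cannot conclude that endothelium generally is insensitive.

We also rely on passive entry leaving room to see a protein-dependent component. Myristate crosses membranes readily, so our 30% could represent most of that component. This is workable, provided we remove CD36 thoroughly.

Finally, we assume that the additive leaves free fatty acid unchanged, and amyloid peptide is sticky. However, it must compete with albumin that has many spare binding sites, and sequestration should lower uptake in both cell types. That makes it an unlikely explanation.

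Next, we should knock down CD36 in the smooth muscle cells with two independent siRNAs and a non-targeting control, confirm loss of surface protein, and repeat the dose response with identically prepared peptide. We can stain the endothelial cells for CD36 alongside. If CD36 is responsible, the peptide-sensitive uptake, in absolute units, should shrink or disappear, probably with a lower baseline, and siRNA-resistant CD36 should restore it. If the same absolute decrease persists after thorough depletion, we should look for another route.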